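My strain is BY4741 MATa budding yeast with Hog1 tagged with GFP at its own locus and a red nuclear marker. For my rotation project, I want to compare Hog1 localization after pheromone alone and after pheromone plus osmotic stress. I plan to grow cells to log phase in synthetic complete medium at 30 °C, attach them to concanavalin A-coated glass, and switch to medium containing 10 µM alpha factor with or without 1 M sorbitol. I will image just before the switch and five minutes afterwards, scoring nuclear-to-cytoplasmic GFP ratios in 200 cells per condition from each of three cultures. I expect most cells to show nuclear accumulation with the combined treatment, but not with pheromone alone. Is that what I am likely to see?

Your prediction depends mainly on whether pheromone can block the osmotic response or mimic it. The mating and HOG pathways share Ste20 and Ste11, so interference is a reasonable thought. However, Hog1 is also activated through the Sln1 branch, which reaches Pbs2 through Ssk2 and Ssk22 without using either shared kinase. Your stimuli also arrive together, leaving little time for pheromone-induced transcription or morphogenesis to alter the response. Even if the shared branch were dampened, 1 M sorbitol should activate Hog1 strongly.

In the other direction, scaffolding directs the pheromone signal toward Fus3 and Kss1. Prolonged pheromone exposure can affect Hog1 indirectly as cells remodel their walls and form mating projections, but five minutes is too early for that. Your MATa cells do make the Bar1 protease, though 10 µM alpha factor in fresh medium should remain ample over such a short interval.

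Timing is the next thing that could catch you out, since Hog1 accumulation is transient and very severe shrinkage can delay it. At 1 M sorbitol, import should take a few minutes, while the glycerol accumulation that ends the response takes tens of minutes. Your five-minute image should therefore fall near the peak or on the plateau.

Could the measurement itself create a difference? Shrinking cells concentrate their GFP, but this brightens both compartments and largely cancels in a ratio. The red marker lets you locate nuclei independently of Hog1, and expression from the native locus avoids swamping the response with excess protein. Hog1 is already present in the nucleus at rest, so expect a fairly even signal or slight enrichment beforehand. Your pre-switch images establish that baseline, including any effect of attachment, and the pheromone-only condition undergoes the same medium change. Two hundred cells from each of three cultures should be plenty for a shift of this size.

So yes, you are likely to see clear nuclear accumulation in most cells given pheromone plus sorbitol, and little change with pheromone alone. Run the experiment as you have planned it.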